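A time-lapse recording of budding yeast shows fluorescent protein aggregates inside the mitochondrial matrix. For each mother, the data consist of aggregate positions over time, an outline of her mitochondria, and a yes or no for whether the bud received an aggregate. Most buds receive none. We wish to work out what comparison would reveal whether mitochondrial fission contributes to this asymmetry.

A bud's chance of inheriting an aggregate depends on how many separate bodies exist and where they sit. If each of n bodies enters independently with probability p, that chance is 1 − (1 − p)ⁿ. In this simplified picture, anything that gathers aggregates improves retention.

Fission beside aggregates, followed by fusion, appears to lower n. Deleting DNM1 removes this route but introduces another, because unopposed fusion forms nets that concentrate aggregates. The two effects can cancel, or the nets can win. Normalizing by inherited mitochondrial volume assumes evenly distributed aggregates and therefore fails.

It follows that shape must be controlled genetically. Compare wild type with dnm1Δ fzo1Δ, which is tubular without fission, and use dnm1Δ only to show what nets do. Aggregates might still meet through a continuous matrix, so add dnm1Δ mgm1Δ, where continuity is thought to be lost. The first double should cluster slowly and transmit more, while the second should barely cluster and transmit most. Remove DNM1 first to avoid fragmentation and mitochondrial DNA loss, preferably insert the reporter last, and confirm shape and absent fission with frames about ten seconds apart.

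To see n fall, we need several starting bodies. Hence we induce for about 90 minutes and track for at least another 90, recording n, mean distance from the centroid, and net or tubule occupancy. We score inheritance in 150–300 cells per strain, both overall and at matched initial n.

Diffusion could also lower n. Along a tubule, mean squared displacement is 2Dt, so crossing a spacing x takes about t = x²/(2D), with D measured relative to the mitochondrion. Taking 1.6 µm and 0.0001 µm²/s gives 3.6 hours, longer than two cell cycles.

The inference reaches only remodeling, since the doubles also lack fusion and Mgm1 affects cristae. Placement requires testing wild-type fission positions for uniformity between aggregate edge (0) and nearest tip or branch (1). Support is limited to one matrix protein and background, so repeat these comparisons before generalizing.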